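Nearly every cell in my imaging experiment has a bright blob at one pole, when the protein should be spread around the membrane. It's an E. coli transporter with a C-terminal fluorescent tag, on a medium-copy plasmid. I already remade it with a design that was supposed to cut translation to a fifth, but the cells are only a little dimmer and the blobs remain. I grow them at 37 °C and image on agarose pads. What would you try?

The blobs are probably aggregates from overexpression, and the slight dimming suggests your redesign cut translation less than predicted. If it was a start codon swap, strengths measured on a reporter can be severalfold off on another gene, so rank codons on your own fusion. I would switch to a weak, titratable promoter on a low-copy plasmid, grow at 25 to 30 °C and image an induction series in exponential phase. Refractile spots in phase contrast support aggregation.

The next suspect is the tag, since many fluorescent proteins, including mCherry, can drive clustering. If even dim cells have blobs, try monomeric superfolder GFP with a flexible ten-residue linker, on a cytoplasmic terminus.

Blot both existing constructs for the tag to check the real reduction and any cleavage, warming samples at 37 °C because boiling aggregates transporters. Make pads in growth medium to avoid plasmolysis. Your fallback is tagging the chromosomal gene.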